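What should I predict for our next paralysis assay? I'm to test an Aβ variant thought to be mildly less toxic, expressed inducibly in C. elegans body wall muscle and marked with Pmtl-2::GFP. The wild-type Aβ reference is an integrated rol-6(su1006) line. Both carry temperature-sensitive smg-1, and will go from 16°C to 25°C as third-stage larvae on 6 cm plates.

A prediction has to cover everything that differs between the groups, including genes added merely for bookkeeping. If one of those pushes the control the way the intended change pushes the test group, a real effect shrinks or vanishes.

A milder variant should delay paralysis. But my reference is a Roller, and Rollers paralyze later than intestinal GFP strains with the same construct. I couldn't have deduced that from their gait: it is an unexplained observation from a handful of strains. I therefore expect the variant's advantage to be understated. The curves might overlap or even reverse, and I'd abandon a variant that really is milder.

Because the Roller delay looks just like protection, only strains sharing a marker can test this idea. I'll get a wild-type Aβ reference with Pmtl-2::GFP and the same smg-1 background. I'll pilot from 12 hours after upshift, scoring every two hours, since a Roller timetable could miss onset. Then I'll do three runs with over 100 worms per genotype. A protective variant should reach 50% paralysis later than that GFP reference.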